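A cutoff modelled on typical successes throws away any success that lacks the typical feature. Because the rejects go unexamined, the loss stays hidden.

In mass spectrometry, proteins are cut into peptides and identified by software that customarily allows two uncut sites per peptide. Brief, hot digestion of bacterial extracts leaves many with more. These are never scored, so the results give no hint of them.

Fly geneticists make mutants by excising a mobile DNA element, then look for nearby deletions by PCR. A line can give a normal-sized product yet lack detectable protein, possibly through a small, distant regulatory lesion. A useful mutant is thrown out.

**Apply it**

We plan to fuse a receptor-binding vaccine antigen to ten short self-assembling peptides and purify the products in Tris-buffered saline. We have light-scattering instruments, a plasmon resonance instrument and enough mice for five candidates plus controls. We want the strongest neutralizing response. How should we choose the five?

Demanding visible particles would make appearance a condition of being tested, hiding any atypical winner.

| Case | Rule | Real case lost |
|---|---|---|
| Digest | At most two uncut sites | Long peptide |
| Fly | Altered PCR product | Normal-looking mutant |
| Vaccine | Particles in buffer | Potent apparent monomer |

Only particles would reach the mice, so particles would seem necessary. Unlike a software search, the selection cannot be cheaply rerun, so include exceptions from the start.

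A fusion can look monomeric by both dynamic light scattering and size exclusion with multi-angle light scattering, yet be far more immunogenic than unfused antigen. The evidence is narrow, and weak assembly in tissue is only a possible explanation.

Exclude for impurity, precipitation, low yield or lost native binding, with no minimum size. Treat slower receptor dissociation and better lymph node retention at 72 hours as favourable hints, never requirements. Choose five varied peptides, including apparent monomers, and compare neutralization against unfused antigen at matched dose and adjuvant.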